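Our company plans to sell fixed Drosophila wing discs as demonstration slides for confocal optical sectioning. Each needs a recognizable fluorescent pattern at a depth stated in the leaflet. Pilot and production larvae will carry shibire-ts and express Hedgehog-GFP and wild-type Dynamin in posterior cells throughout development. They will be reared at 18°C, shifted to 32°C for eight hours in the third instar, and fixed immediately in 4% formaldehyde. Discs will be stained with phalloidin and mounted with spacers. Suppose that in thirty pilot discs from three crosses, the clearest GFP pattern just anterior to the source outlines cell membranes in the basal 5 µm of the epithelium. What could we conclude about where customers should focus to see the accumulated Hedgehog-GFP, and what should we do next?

Your pilot points to the basal side, so the question is whether anything would make that misleading for a customer.

Blocking Dynamin for eight hours could trap Hedgehog-GFP where it would not normally collect. Anterior cells have impaired endocytosis, while the posterior source is supplied with wild-type Dynamin, so membrane outlines just beyond the source fit continued delivery with failed uptake. That limits claims about normal Hedgehog transport, but your production discs get the same genotype, heat shift and fixation as the pilot. Any induced accumulation is part of the product.

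Could the optics misplace it? Assuming an epithelium about 40 µm tall, the middle of the basal band lies 40 − 2.5 = 37.5 µm from the apical surface. An assumed optical section of 1 µm, or even one several times thicker, easily separates the two. Spacers limit squashing, and phalloidin identifies the apical side by its bright junctional actin. Fixation might lose some other pool of protein, but customers will see identically fixed tissue. Thirty discs from three crosses also make an odd specimen or cross an unlikely explanation.

What can vary is the distance from the coverslip. With that assumed thickness, the band is centred about 2.5 µm into a disc mounted basal side toward the objective, but about 37.5 µm into one mounted the other way. Even a much thinner disc would shift it by more than the band's width, so the depth should be stated relative to the tissue.

You can conclude that customers should focus basally, and I would go ahead with production unchanged. The leaflet could read: “Use phalloidin to find the basal surface of the columnar epithelium, opposite the bright apical actin mesh. Within 5 µm of that surface, just anterior to the bright GFP source, look for cell outlines of Hedgehog-GFP accumulated after an endocytosis block.” I am highly confident that production discs will show the same pattern.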